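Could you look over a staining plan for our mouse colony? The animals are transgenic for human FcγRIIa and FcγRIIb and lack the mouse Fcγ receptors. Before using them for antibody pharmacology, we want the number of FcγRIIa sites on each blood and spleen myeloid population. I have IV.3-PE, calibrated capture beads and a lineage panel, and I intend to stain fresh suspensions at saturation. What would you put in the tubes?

Put unlabeled, aglycosylated anti-FcγRIIb clone 2B6 (N297Q) into every FcγRIIa tube ahead of the IV.3. Saturating IV.3 can label human IIb too, so any population rich in that transgene product would appear to have extra IIa. Using less antibody merely leaves IIa uncounted.

Work on ice in azide buffer to hold surface receptor levels steady. You can use Human TruStain FcX, although it will not stop the cross-reaction; compare staining with and without it. Give 2B6 about 15 minutes at 10 µg/mL, leave it in, and add IV.3-PE with your panel for roughly 20 minutes before a cold wash.

Confirm saturation separately on cells and beads, and stain beads at the same IV.3 concentration each run. Convert through a log-log fit and subtract the converted fluorescence-minus-one value. Call the result binding sites, since one antibody can bridge two receptors.

Reports vary between labs, and human expression patterns may not carry over to your mice. Compare each population with and without 2B6. Cells expressing only IIb should become nearly negative, and if they don't, raise the dose.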